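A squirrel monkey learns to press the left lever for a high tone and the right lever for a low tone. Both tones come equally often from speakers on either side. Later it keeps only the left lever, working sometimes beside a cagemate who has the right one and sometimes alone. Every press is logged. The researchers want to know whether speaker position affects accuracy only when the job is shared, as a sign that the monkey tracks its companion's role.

Most people would first subtract incompatible from compatible accuracy in each condition. Consider where those accuracies come from.

Alone, the monkey presses on a fraction H of high tones and F of low tones. It is correct by pressing for the former and waiting through the latter, so accuracy = (H + 1 − F)/2. Labelling compatible trials c and incompatible trials i gives:

Effect = [(Hc − Hi) − (Fc − Fi)]/2.

Two-lever training never taught waiting. If the monkey always presses, all four rates equal one, both accuracies equal 50%, and the effect must be zero. Any effect in pairs then looks social.

It follows that you must inspect H and F for each animal and condition first. If both approach one, train go/no-go with a central speaker, rewarding correct presses and gradually longer waits. Confirm that H clearly exceeds F at test, repeat all conditions, and compare them in a binomial mixed model. An effect that now appears alone requires no companion.

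The algebra is certain, but findings vary between labs, so test whether your monkeys behave this way.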